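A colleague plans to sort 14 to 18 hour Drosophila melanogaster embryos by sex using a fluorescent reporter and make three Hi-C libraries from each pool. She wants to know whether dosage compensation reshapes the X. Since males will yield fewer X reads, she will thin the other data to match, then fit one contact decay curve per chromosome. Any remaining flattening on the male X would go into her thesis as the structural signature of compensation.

She should expect the flattening, with a log-log slope about 0.1 less negative over roughly 50–400 kb. It will survive thinning, because low coverage does not cause it. The weakness is her interpretation. The male X is the compensated chromosome, but it is also the one without a paired homolog, and discarding reads from other chromosomes does not unpair them.

Lost pairing is a likely contributor. Unpairing flattens decay in simulated polymers with fixed chromatin states, and the embryonic male X is shallower even in inactive chromatin. However, active chromatin decays slowly even when paired, and compensation could still account for much or all of the shift. One curve per chromosome blends these influences, so I recommend the following revision.

1. Downsample raw reads to equal coverage for the chromosomes being compared.
2. Build matrices in 25 kb bins and balance each chromosome separately, leaving out its first two diagonals.
3. Classify regions as active or inactive with an annotation suited to this stage.
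4. For each state and replicate, take the median signal P at each separation s and fit log P = a + b log s over 50–375 kb.
5. Within each state, compare b on the male X with b on the autosomes and on the same regions of the female X.

If neither state differs beyond replicate variation, she can proceed as usual. If only active chromatin shifts, she should investigate activity first. If both shift, pairing remains a candidate.

She could explore its contribution by simulating one polymer with and without tethers between homologs, letting the chains refold. She should not subtract the simulated shift from her data, since that could erase a real effect of compensation.

Assigning a cause requires changing one factor alone, for example by disrupting compensation in males, whose X stays single. Until she has done that, her thesis should describe a shared shift as slower decay on the male X and name both explanations.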